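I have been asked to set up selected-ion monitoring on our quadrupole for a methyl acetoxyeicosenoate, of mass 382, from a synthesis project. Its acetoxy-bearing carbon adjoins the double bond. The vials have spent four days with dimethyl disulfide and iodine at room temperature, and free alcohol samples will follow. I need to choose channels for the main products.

My usual addition channel, 476, would miss them. This acetate is allylic, so it mostly swaps acetate for methylthio, yielding two isomeric alkenes. I will prioritize 370 and add 464 for tris(methylthio) products, which stay minor even after four days.

For the alcohol, of mass 340, I do expect mainly normal addition, so I need 434. If anyone hydrolyzes that adduct with acid, it will be destroyed and leave mostly thioethers, so I will keep 370 there too. I will confirm these choices with one full scan.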